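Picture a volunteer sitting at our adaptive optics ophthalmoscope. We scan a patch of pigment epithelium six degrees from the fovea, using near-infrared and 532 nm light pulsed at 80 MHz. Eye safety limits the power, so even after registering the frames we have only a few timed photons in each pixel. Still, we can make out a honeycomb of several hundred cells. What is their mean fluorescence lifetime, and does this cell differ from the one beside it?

The customary answer is to slide a small kernel across the image and fit at every position, but such thin histograms can yield lifetimes that run short. One untested explanation is that they contain too few late photons to reveal the slow tail. Give each cell a single pooled fit, and you should expect a longer lifetime, even when both fits have an excellent χ².

Here is how you do it. Segment whichever channel shows the honeycomb best. You may smooth that picture, but leave the photon data alone. Line up the weaker channel using vessels and fluorescence patterns, and transfer your outlines. Throw away cut-off cells and one-pixel borders, then add together the raw histograms inside each outline. Provided you have 300 photons, fit two exponentials by maximum likelihood. Scale the amplitudes to total one, and your mean lifetime is a₁τ₁ + a₂τ₂.

Can you now compare two neighbors by τ₂? You cannot, because single components change too much on remeasurement. Save them for whole-image averages. Even a cell's mean lifetime wanders by several percent. Instead, calculate its far steadier phasor: g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h is the pooled histogram and ω is 2π × 80 MHz.

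The retinal evidence is narrow, and labs do not all agree, so test this yourselves. Analyze each recording both ways and report the differences. Discard photons at random down to kernel counts, and see whether the lifetime drops. Swap in a Bayesian estimator, and see whether the offset moves. Compare forward with backward scans, and bring your volunteer back. Your values should survive a one-pixel nudge of the mask, but not a quarter turn.

When you go on to compare groups, use one method for everybody, and recruit enough people to cover the variation between them.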